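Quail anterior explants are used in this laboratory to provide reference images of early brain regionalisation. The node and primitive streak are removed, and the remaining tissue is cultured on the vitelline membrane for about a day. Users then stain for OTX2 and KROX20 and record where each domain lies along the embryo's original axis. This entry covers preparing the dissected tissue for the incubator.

Close the midline and confine the whole explant tightly.

1. Clear yolk and saline, then push the cut edges together with an eyelash knife. Separated halves can collide and protrude backwards, mechanically placing OTX2 behind KROX20.
2. Burn membrane spots close around the entire explant with a soldering iron at about 250°C. Distant or incomplete barriers allow spreading.
3. Confirm contact and record orientation, so that healing and order can be judged later.
4. Pilot the burn distance and film some quail cultures, because the supporting evidence is qualitative and comes from chick.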